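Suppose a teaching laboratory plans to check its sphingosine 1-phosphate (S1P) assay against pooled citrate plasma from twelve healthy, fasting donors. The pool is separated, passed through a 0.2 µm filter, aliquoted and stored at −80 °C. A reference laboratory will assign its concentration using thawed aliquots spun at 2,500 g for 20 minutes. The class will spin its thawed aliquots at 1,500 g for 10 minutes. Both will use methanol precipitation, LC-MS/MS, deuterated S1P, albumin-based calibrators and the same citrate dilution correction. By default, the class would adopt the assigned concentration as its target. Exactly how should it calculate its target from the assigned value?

We have one stated difference between the laboratories, the spin after thawing, so we need to know whether the harder spin removes any S1P that the gentler one leaves behind. Platelets are the obvious candidate. They store S1P, and methanol would extract it from any that remained suspended. With roughly a threefold difference in force multiplied by time, that could matter in ordinary plasma.

Our pool, however, passes through a 0.2 µm filter before it is aliquoted. Platelets are about 2 to 3 µm across and red cells are larger, so both are gone before either laboratory receives a tube. Any S1P they released during collection or filtration is shared by all aliquots, as is any loss on the membrane. Those changes could make the pool unrepresentative of the donors' circulation, but we only need the concentration in the pool itself.

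What remains is carried mainly by HDL and albumin, neither of which sediments at 1,500 or 2,500 g. Vesicles small enough to pass the filter also stay essentially suspended. Thawing may produce a little cryoprecipitate, but that is chiefly fibrinogen and associated proteins, and should take a negligible share of the S1P with it. Both supernatants should therefore hold the same concentration, and storage at −80 °C gives us little reason to expect drift.

Downstream, both laboratories precipitate with methanol, correct for recovery and ion suppression with deuterated S1P, and calibrate in albumin. They also apply the same citrate correction, so their results are already on the same basis, and correcting the assigned value again would introduce an error.

The different spins pose no appreciable risk of shifting the result. We can go ahead as usual and adopt the assigned concentration, unchanged, as the class's target.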